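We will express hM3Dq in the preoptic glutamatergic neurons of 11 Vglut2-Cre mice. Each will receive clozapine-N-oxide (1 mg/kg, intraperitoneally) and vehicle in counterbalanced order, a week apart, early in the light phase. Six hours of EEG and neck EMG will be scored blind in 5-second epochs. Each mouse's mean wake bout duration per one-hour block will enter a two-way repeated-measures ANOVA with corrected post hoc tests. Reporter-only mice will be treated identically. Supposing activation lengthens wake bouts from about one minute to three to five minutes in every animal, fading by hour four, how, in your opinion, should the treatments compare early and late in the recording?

Let's sketch the two curves. Vehicle sits near one minute, while clozapine-N-oxide starts at three to five minutes and comes down by hour four. Each mouse therefore contributes an early difference of two to four minutes.

Could one mouse awake for a whole block manufacture significance? Its 60-minute value would add about five minutes to the group mean, but it would inflate the standard error about equally. If we have one huge difference and ten near zero, the paired t is about one. And here all 11 mice shift in the same direction. Such an outlier would more likely blur a real effect, so we should plot individuals, fix a rule for bouts crossing block boundaries and use log durations if they are skewed.

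We might also worry about conversion to clozapine, but little forms at this dose, and our reporter-only mice test for any resulting effect.

So we expect clearly longer wake bouts with clozapine-N-oxide early on, roughly three to five times vehicle, with the gap narrowing through hour three and little or no difference in hours four to six. That should give a treatment-by-time interaction with significant early post hoc comparisons, while reporter-only mice show no comparable separation.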